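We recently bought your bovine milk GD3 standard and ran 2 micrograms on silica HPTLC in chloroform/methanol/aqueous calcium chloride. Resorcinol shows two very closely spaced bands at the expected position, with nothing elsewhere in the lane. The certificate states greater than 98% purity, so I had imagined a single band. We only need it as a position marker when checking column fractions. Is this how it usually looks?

Yes, a close doublet is normal for bovine milk GD3, and it is fine as a position marker. GD3 is defined by its sugar headgroup, while the natural material contains a mixture of ceramides. Species with longer fatty acids run slightly ahead of those with shorter ones, and HPTLC often resolves them into two bands. The purity figure normally refers to GD3 as a class, so both count toward the 98%.

Keep running 2 micrograms on the same plate as your fractions, since migration shifts with humidity and chamber saturation, and treat the whole doublet as the GD3 zone. Your own GD3 may show different band proportions or sit slightly higher or lower because its ceramides differ. The two bands can also partly separate across column fractions, so include fractions containing either when you pool.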